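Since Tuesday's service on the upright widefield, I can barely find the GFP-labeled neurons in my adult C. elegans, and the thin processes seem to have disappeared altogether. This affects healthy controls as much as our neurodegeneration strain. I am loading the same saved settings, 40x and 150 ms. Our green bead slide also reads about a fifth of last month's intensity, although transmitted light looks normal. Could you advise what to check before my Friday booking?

Most likely, something was left in the wrong position in the fluorescence light path. The dim beads clear your worms, and saved settings don't restore manual controls. With the bead slide at 40x and 150 ms, check these one at a time:

1. Look for an inserted neutral density filter, a lowered lamp setting or a partly closed fluorescence aperture diaphragm. A 25% filter alone would explain most of the loss.
2. Compare the eyepieces with the camera. If the beads look as bright as ever by eye, set the port splitter to 100% camera, then verify gain and binning.
3. Confirm that the correct GFP cube is fitted and clicks fully into position.
4. Ask whether the lamp or light guide was disturbed. Reseat the guide or have the bulb realigned, particularly if illumination is uneven.
5. Try another objective. If only the 40x is dim, clean it and open its iris, if it has one.

Once the beads read near last month's value, confirm that processes are visible in a healthy control. If they stay dim, send the engineer both bead images today and reserve another scope for Friday. Avoid scoring degeneration until then, because faint processes can look broken or missing.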